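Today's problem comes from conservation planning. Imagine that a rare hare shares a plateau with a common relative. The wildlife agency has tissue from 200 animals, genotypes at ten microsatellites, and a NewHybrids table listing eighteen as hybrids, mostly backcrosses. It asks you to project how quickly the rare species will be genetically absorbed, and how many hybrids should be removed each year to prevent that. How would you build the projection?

You may want to put 9% into a model and run it forward. But you could get that table from two species that never cross. Microsatellites mutate repeatedly to the same lengths, and with only ten loci, some pure hares will happen to resemble their neighbors. NewHybrids can miscall something like one in ten, and a high posterior is no protection. The agency could end up removing pure members of the species it wants to save.

So begin by collecting pure references of both hares, close to the plateau and far away.

Second, and above all, measure your error. My one in ten has only a narrow basis, and your loci or a stricter cutoff may do better. Simulate parentals, F1s, F2s and backcrosses from the references, and use the agency's exact settings. Call the fraction of parentals labeled hybrid f. You expect 200 × f false calls. If eighteen lies within the uncertainty of that number, hybridization has not been shown.

Third, run Structure with two clusters. A hare flagged by NewHybrids alone is undecided, as Structure overlooks some true hybrids.

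Fourth, put the references in, take them out, and analyze subsets. Be wary of any hare whose identity depends on its company.

Fifth, type the suspects and references at thousands of SNPs. Look for mixed ancestry and an intermediate position on the principal component dividing the species.

Sixth, ask whether exchange is happening now. Order your populations as distant rare hares, plateau rare hares, plateau common hares and an outgroup. Compute D = (ABBA − BABA)/(ABBA + BABA), with a block jackknife for significance. Current local gene flow predicts a positive value. Mismatched mitochondria alone would not demonstrate it.

Build the projection only on confirmed hybrids. If the SNPs find no admixture, tell the agency that the evidence supports strong isolation.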